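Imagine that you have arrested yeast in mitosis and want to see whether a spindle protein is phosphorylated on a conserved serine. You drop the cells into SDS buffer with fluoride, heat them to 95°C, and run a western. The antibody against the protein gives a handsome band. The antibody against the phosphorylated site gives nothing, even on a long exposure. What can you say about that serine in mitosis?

Extract the same culture a second way, with glass beads and no heat, before you say anything. We trust hot SDS because it inactivates phosphatases, yet it can wipe out a phospho-specific signal while the protein still blots beautifully. Fluoride is no guarantee, and pulling the protein down from that extract may only give you another blank.

So freeze two pellets from one flask. Give the first your usual treatment. Beat the second in cold Triton buffer with fluoride, EDTA and protease inhibitors, for three one-minute rounds, cooling in between. Add loading buffer, then keep half unheated and give half five minutes at 95°C. Put fifty micrograms of all three on one gel and compare phospho signal relative to total.

If only the unheated half has a band, leave out heating from now on. If both halves have it, suspect something else about the hot extraction. Either way, check that the band vanishes when the serine is mutated.

The evidence here is slim and the mechanism unknown. Most phosphoserines tolerate a short boil, so let those three lanes choose your protocol.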